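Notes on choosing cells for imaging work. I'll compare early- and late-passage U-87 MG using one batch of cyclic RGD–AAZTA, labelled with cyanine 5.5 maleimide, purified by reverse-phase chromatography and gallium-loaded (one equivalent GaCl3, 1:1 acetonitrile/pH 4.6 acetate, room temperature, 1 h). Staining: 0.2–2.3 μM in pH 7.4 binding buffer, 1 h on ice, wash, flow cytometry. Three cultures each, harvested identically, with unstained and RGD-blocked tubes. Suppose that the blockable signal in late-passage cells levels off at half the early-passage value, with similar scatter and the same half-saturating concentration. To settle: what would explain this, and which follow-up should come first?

A saturation plateau reflects the number of accessible binding sites, while the half-saturating concentration reflects apparent affinity. One probe batch makes dye brightness and gallium loading common to both groups, blocking subtracts nonspecific cyanine binding, and similar scatter argues against a large difference in cell size.

Flow binding assays are best suited to suspension cells whose receptors reach the tube intact. U-87 MG cells must be detached, and their integrins can be affected by proteases and need divalent cations to bind RGD. However, identical harvesting and a shared binding buffer should affect both passages similarly. An artefact would have to remove or inactivate an extra half of the sites consistently in late cultures, which is unlikely.

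The method also assumes that the probe stays at the surface and survives washing. Ice largely suppresses internalisation. A small monomeric peptide can dissociate during washes, but the same receptor should lose a similar fraction in both groups, and the unchanged half-saturation gives no hint of different binding kinetics.

The likeliest explanation is that late-passage cells display about half as many binding-competent RGD receptors, probably mainly αvβ3, with similar affinity. The first follow-up should be antibody flow cytometry for surface αvβ3, ideally with αvβ5 alongside, on identically harvested cells. A matching fall would confirm reduced surface abundance, and the histograms would distinguish a uniform decline from an emerging low-expressing population. Unchanged staining would point towards integrin activation state or another RGD receptor. Meanwhile, early-passage cells are the better choice for imaging.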